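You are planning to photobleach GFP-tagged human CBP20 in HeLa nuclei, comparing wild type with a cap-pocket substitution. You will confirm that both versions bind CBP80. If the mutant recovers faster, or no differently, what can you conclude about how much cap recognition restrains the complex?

**If recovery is faster, check other contacts first.** CBP80 binding shows only that the core complex forms. In 293T cells, the reported cap-binding mutation PB2-F363A lets at least one influenza A polymerase assemble, yet strips away most RNA polymerase II association and increases mobility about fourfold. Whether your CBP20 mutant has a comparable side effect needs testing.

Purify both CBP20 versions beside a mock control. Blot for CBP80 and relevant partners, including serine-5-phosphorylated RNA polymerase II, and normalise to recovered bait. If a partner is reduced, try an independent substitution. That contact might depend on capped RNA or be damaged separately, and recovery curves cannot tell you which.

**If recovery is unchanged, check that the mutation works.** A published defect may not hold in your setting: influenza PB2-F404A supports full cap-dependent reporter expression in one background. Compare your mutant with wild type in a direct cap-binding assay and a cellular assay of cap-dependent function.

Base the mobility comparison on a substitution that loses both activities and keeps its partners.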